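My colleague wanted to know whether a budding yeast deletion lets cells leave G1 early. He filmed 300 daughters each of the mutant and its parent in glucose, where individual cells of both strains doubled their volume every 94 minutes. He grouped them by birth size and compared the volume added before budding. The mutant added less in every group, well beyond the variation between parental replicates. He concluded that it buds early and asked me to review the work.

His conclusion holds. Added volume becomes misleading when a mutant grows more slowly, because daughters of a given birth size keep roughly the same G1 duration and so bud smaller without any change in control. Here both strains double their volume in 94 minutes. Since log volume gain is growth rate multiplied by time, a smaller gain from the same starting size means a shorter G1. He can report the volume comparison as it stands, as evidence that the gene normally holds back budding.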